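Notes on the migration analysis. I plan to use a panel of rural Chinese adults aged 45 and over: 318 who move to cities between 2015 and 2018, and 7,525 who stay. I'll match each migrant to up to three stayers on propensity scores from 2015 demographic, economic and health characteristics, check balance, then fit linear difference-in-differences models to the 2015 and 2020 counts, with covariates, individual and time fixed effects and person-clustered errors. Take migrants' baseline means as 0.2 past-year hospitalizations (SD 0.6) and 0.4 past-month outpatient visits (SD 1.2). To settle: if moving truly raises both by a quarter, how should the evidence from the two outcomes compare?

Let's put both effects on the same scale. A quarter more means 0.05 extra hospitalizations and 0.10 extra visits. Dividing by their SDs gives 0.083 in both cases, so hospitalizations are at no disadvantage despite being rarer.

With 318 migrants and up to 954 matched stayers, and assuming a between-wave correlation of about 0.3, we get a standard error of roughly 0.077 SD for the difference in changes. Our expected test statistic is therefore about 1.1. Hospitalizations and visits may differ in persistence, but correlations anywhere from 0.1 to 0.4 only move that between roughly 1.0 and 1.2.

Could a few heavy users upset the comparison? One migrant reporting ten extra visits shifts the mean by 0.03, and one reporting five extra admissions shifts it by 0.016. Each is about a third of the true effect. That matters, but the large SDs already reflect such people, and we have no reason to think one outcome suffers much more.

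We should also ask whether the time effect really cancels. Our groups live in different places in 2020, and the past-year window can include the early lockdowns while the past-month window may miss them. An extra 10% suppression of urban admissions would remove about half of that effect. This could bias the estimate appreciably, but it is only around half a standard error. Separating the outcomes by a full standard error would take a differential of roughly 20% over the whole year, which seems unlikely from a disruption concentrated in a few months.

So we should expect similarly weak evidence from both outcomes, with roughly 20% power each. The 95% margins will be about ±0.09 hospitalizations and ±0.18 visits. Most likely neither will be significant, and if only one is, that would not show that moving affects them differently. We should compare their proportional effects and intervals directly.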